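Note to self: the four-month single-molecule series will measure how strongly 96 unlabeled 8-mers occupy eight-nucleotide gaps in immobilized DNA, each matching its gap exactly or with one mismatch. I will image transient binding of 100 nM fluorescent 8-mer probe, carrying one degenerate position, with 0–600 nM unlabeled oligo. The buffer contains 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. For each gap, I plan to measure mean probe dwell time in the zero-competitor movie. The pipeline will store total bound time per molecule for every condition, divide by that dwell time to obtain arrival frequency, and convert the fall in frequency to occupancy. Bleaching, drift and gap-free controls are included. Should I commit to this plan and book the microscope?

Your conversion comes from simple competition, where a competitor blocks an empty site but cannot touch a probe already bound. Dwell time then stays constant, and bound time tracks arrivals. The question is whether an eight-base duplex in this buffer behaves that way.

The degenerate position gives you a mixture of probes with different lifetimes, but simple blocking reduces all their arrivals equally, so the mean survives. Sequestration in solution should be uncommon, because probe and competitor have the same sense, unless a sequence is largely self-complementary. Your controls already address bleaching, drift and surface sticking.

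Displacement is harder to dismiss. Short duplexes fray, and much of your probe mixture carries a mismatch. An unlabeled oligo could gain a foothold on briefly exposed bases and push the probe out, with high magnesium and crowding favouring such encounters. I cannot tell whether that is appreciable at 600 nM, but it could vary with sequence and mismatch position, which are exactly what you are comparing. If dwell time halved while arrivals stayed constant, your pipeline would report that arrivals had halved.

Would that ruin occupancy too? Not necessarily. Your fixed dwell time cancels on normalisation, so you are really measuring the fall in bound time. At equilibrium, with mutually exclusive binding, that still gives competitor occupancy in the presence of probe, whatever the exchange route. However, shortened events can drop below your detection limit and exaggerate the fall, and the reported frequencies would be wrong regardless. Stored totals alone could reveal neither problem, and a dwell time measured without competitor cannot test its own constancy.

I would book the microscope, but change the pipeline first so that it keeps every event's start and end in every condition. Use the first session to compare dwell distributions at zero, intermediate and 600 nM competitor for a few matched and mismatched oligos. If they agree, as they well may, carry on. If they shorten, count arrivals directly and take occupancy from bound time corrected for missed events, before committing the remaining months.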